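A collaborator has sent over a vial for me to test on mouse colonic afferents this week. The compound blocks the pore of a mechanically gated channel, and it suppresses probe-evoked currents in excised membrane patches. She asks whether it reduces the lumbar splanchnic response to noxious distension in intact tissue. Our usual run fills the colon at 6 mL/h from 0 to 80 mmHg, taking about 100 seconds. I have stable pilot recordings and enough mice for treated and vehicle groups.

Is there any reason to depart from the usual run? There would be if the drug were meant to inhibit neuropeptide release or signalling. Short ramps carry no detectable substance P component, so for such drugs I would use a roughly 10-minute distension to 120 mmHg, referenced to a mild one.

This compound, though, blocks a mechanically gated channel in excised patches. Its target is the conversion of force into current, which operates as soon as the wall stretches. No peptide has to accumulate for that effect to appear. The standard ramp suits the question, and I will use it.

I will mount the colon, establish the nerve recording, and suppress contractions with 10 µM each of atropine and nifedipine. Once resting activity has settled, I will distend from 0 to 80 mmHg at 6 mL/h, repeating at regular intervals until successive responses agree. The last of these will be the baseline.

Then I will apply the blocker, allow time for it to penetrate, and repeat the identical ramps with the drug still present. Other preparations will receive vehicle on the same schedule, so that rundown is not mistaken for inhibition. If the recordings hold, I will finish with a washout to look for recovery.

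For every ramp I will subtract resting discharge and express firing at each pressure as a percentage of that preparation's baseline peak increase. I will compare curves, areas and peaks between groups, counting each colon as one replicate. I will also inspect the pressure-volume relationship, since altered compliance could change firing by itself.

A drop beyond that seen with vehicle would be consistent with the proposed channel block, although it would not exclude a general loss of excitability. If nothing changes, I will look at tissue access, concentration and whether these fibres depend on that channel.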